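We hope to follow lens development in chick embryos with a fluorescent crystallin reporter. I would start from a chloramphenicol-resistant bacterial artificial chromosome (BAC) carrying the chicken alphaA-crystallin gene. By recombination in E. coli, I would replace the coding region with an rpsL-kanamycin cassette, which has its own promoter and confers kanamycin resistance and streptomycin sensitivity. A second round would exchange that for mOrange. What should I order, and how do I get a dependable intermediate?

Most people would order one primer pair and point the cassette along the gene. At human transthyretin in BAC RP11-571I2, however, that design fails, while the reversed one gives stable clones. If your locus behaves similarly, one pair could leave you with nothing to exchange, so build both.

Give every primer a 50-base arm matching the appropriate flank of the coding region, plus 24 cassette-binding bases. Swap those binding segments between the arms to reverse the cassette. Electroporate the two fresh products separately into one batch of recombination-induced cells, select with kanamycin and chloramphenicol, and screen equal numbers of colonies by PCR across both junctions.

Retransform positives into streptomycin-resistant DH10 to separate them from unmodified copies. After regrowth, require the expected restriction digest on a pulsed-field gel and streptomycin sensitivity.

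The scientist asks, "So can I count on the reversed one working?"

"No, its advantage isn't established for chicken crystallin. If neither passes, run a known working target and check induction, primers and BAC integrity. Order both pairs and carry forward whichever passes."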